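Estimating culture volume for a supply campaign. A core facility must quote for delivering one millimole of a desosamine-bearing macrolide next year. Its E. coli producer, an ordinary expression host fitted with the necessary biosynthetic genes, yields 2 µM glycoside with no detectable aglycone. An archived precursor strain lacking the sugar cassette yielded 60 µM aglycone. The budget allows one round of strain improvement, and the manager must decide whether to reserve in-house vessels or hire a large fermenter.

The usual estimate treats complete conversion as proof of sufficient sugar and allows perhaps a doubling from synthase work, but it wrongly assumes that the sugar cassette left polyketide output unchanged. It would commit the facility to 250 litres before purification losses.

Regrow the two strains together and calculate R, the molar sum of glycoside and free aglycone divided by the precursor strain's aglycone. Use separate standards and recovery corrections. The existing figures give 2/60, indicating about thirtyfold room for improvement, although not all of it may be recoverable.

If the gap holds, spend the engineering round on sugar supply. Inactivate any of rmlC, wecDE and vioAB that are present, because they consume TDP-4-keto-6-deoxy-D-glucose, and leave rmlA and rmlB to make it. Merely lowering the cassette's copy number to ease burden may reduce titre further.

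A tenfold rise would bring the requirement down to 50 litres before losses. Gains of that size have a narrow evidence base, so measure the deletion strain beside its parent in triplicate, diluting samples into the calibrated range, before booking vessels.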